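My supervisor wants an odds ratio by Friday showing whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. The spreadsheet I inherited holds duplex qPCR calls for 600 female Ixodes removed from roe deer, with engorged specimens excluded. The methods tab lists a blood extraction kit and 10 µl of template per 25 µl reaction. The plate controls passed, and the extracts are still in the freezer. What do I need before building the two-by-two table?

I need trustworthy negatives. Even flat, kit-purified ticks from hosts can silence one target or both, with no warning Cq delay. Losing one hides coinfections, while losing both can manufacture an association. Labs disagree on how often this happens, so I will test our own extracts. I will spike both targets into 40–50 negatives at 2, 5 and 10 µl, with a spike-only control, and tally complete failures per target. Then I will repeat every negative call, including those in singly positive ticks, in duplicate at a failure-free volume, probably 2 µl. The odds ratio comes afterwards.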